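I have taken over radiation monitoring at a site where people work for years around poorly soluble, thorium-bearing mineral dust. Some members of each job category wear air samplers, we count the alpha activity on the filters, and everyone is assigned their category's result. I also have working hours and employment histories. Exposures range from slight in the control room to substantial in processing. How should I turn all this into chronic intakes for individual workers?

Keep air sampling for everyone, but test it against thorium measured in your most exposed people. Category results can be severalfold too low, and workers with matching records can have very different intakes.

Begin by correcting the air figures.

1. Measure the activity median aerodynamic diameter and use a sampler validated for it. Some heads lose half or more of coarse dust.
2. Weigh the filters. For loading L in mg/cm², the percentage of alpha counts lost is about P = 30.3L − 4.90L² + 0.283L³. Divide counts by (1 − P/100).
3. Take arithmetic means, review categories whose geometric standard deviation reaches 2.5, and resample highly exposed individuals.
4. Multiply concentration by hours and by 1.2 m³/h for light work or 1.7 for heavy work. Divide chain alpha activity by six for thorium-232, assuming equilibrium.

Then make the independent check.

5. Choose people with long service, suspected unusual intakes, or annual doses approaching 5–6 mSv.
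6. Confirm that their expected signals exceed detection limits and the background in unexposed controls. Urine ICP-MS detects about 0.002–0.01 mBq/day, while lung counting and exhaled thoron need burdens of roughly 10–30 Bq.
7. Predict excretion or retention for 1 Bq/day over each person's service, using current ICRP models, Type S absorption, nose breathing and your particle size.
8. Divide the background-corrected measurement by that prediction to obtain Bq/day. Repeat 24-hour urines, since each is uncertain by a factor of about 1.6.
9. Vary the assumptions. Particle size and mouth breathing shift intake two- to threefold, though dose changes little. Slower dissolution mainly affects urine estimates, so add lung measurements where possible.
10. Compare with air estimates for the same period. Where disagreement persists, examine sampling, grouping and respirator use, then reassess the individual.

Whether corrected sampling closes the gap is untested, so let your own comparison decide and borrow no multiplier. For low exposures, rely on the corrected air figures.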